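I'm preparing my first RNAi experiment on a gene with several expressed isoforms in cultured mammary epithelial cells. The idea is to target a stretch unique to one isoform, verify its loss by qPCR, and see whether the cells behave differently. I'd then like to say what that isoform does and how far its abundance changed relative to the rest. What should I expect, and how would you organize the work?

A quick result based on the target alone would enter the other isoforms at their control levels, which could give you the wrong ratio and the wrong transcript to credit. In mammary epithelial cultures, an siRNA can reproducibly alter isoforms it doesn't match. Some siRNAs raise them and some lower them, almost always by less than the target changes.

With a working siRNA, then, expect your target usually to fall both absolutely and relative to the rest. Sibling shifts are established for only a few genes, so I can't tell you whether yours will move, or which way. Here is how to find out.

1. Design qPCR assays for every expressed isoform and for a region they share. This is the essential step, and it costs a few primer pairs.

2. Use at least two siRNAs, each in its own wells. I'd take four, because a pair can agree on a phenotype that further siRNAs don't reproduce, although four is no guarantee.

3. Include non-targeting and mock controls. Perform three independent transfections with three technical replicates each, using the dose and time of your behaviour assay.

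4. For each siRNA, express every isoform relative to its non-targeting level. Divide the target's fold change by each sibling's to get the change in ratio.

5. Follow up any shifts, bearing in mind that their cause is unsettled. When all the siRNAs shift siblings alike, suspect a reaction to target loss and try rescue or non-RNAi depletion before assigning function. When they disagree, suspect off-target effects and begin with a lower dose, more siRNAs or seed-matched controls.

6. Compare the phenotype with those of sibling knockdowns, a whole-gene pool and the non-targeting control at the same dose. This can uncover effects that whole-gene knockdown misses, but it won't tell target loss apart from sibling movement.

Finally, match your claim to the measurements. Say "isoform-selective at the mRNA level under these conditions" only if siblings stay within control variation. Say "whole-gene knockdown" if they drop as far as the target. Otherwise, report a skewed ratio and name the sibling change as a possible contributor.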